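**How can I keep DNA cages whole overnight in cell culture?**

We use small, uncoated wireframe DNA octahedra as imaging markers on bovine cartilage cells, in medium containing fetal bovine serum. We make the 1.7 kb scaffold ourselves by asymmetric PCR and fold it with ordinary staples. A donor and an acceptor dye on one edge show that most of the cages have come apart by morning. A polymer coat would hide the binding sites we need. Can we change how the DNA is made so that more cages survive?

**Best answer:** Put phosphorothioate linkages into the scaffold by making about 20% of the nucleotide pool α-thio-dNTPs. Keeping that share modest matters more than anything else here.

You could get a respectable PCR band at 50%, but the resulting cages would probably misfold and be digested easily. Folding is already impaired around 35%, and adding more staples does not visibly help. At 10%, on the other hand, there is little protection.

1. For each of the four bases, combine 160 µM normal dNTP with 40 µM α-thio-dNTP. These amounts describe the mixture, and actual incorporation may differ.
2. Amplify with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. Gel-purify the single strand. Plan to pool tubes, because a 50 µL reaction usually gives less than a picomole.
3. Anneal 20 nM scaffold with 200 nM of each staple in TAE containing 12 mM MgCl₂. Make one version with the donor alone and one with both dyes.
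4. Inspect the cages beside unmodified ones, on a gel and by atomic force microscopy. If you see more loose scaffold, reduce the α-thio share.
5. Incubate both versions in your medium and calculate E = 1 − I_DA/I_D, where I_DA and I_D are the donor intensities with and without acceptor.
6. Add DNase at the end to obtain E_digested. The intact fraction is (E − E_digested)/(E_initial − E_digested).

In diluted mouse serum, you could expect ten-hour survival to rise from about a quarter to about half. The evidence covers only one geometry, and bovine serum may behave differently, so try 0, 10, 15, 20 and 35% in a single serum lot. Pick the share that folds well and survives best, regardless of which gives the most DNA. Bear in mind that the dyes report only on their own part of the cage.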